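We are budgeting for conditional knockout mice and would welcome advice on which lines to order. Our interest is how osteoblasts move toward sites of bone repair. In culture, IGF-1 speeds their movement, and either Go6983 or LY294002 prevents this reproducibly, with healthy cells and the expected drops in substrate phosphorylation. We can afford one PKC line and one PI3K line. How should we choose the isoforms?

The usual route is to rank isoforms by expression and delete the leading candidates, but that assumes your drugs identified the right families. Both reportedly affect L-type calcium channels, which osteoblasts can express. You could buy two lines to chase one channel effect, and reproducibility, cell health and reduced phosphorylation would give no warning.

Make the order conditional on a culture experiment. Above all, challenge each assignment with different chemistry, using a PKC pseudosubstrate and wortmannin at 1 µM or below. Replace wortmannin during tracking, and verify that both kinases stay inhibited. If your cells have functional L-type channels, run nifedipine and diltiazem in parallel. Use dose ranges with and without IGF-1. Include activators alone, bearing in mind that PMA addresses sufficiency and leaves atypical PKCs untested.

Where independent inhibitors agree, use isoform knockdowns to choose the mouse. Where movement persists despite kinase suppression, postpone that purchase. Before switching to a channel knockout, check channel knockdown and whether your original drugs cut calcium influx, because high blocker doses can mislead too.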